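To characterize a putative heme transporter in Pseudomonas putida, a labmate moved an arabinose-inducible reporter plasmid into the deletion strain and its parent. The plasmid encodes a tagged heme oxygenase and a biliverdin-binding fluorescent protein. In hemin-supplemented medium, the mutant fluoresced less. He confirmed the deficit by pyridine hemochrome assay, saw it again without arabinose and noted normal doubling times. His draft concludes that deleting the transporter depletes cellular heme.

The draft's conclusion goes beyond the data, since every culture contained the reporter. Omitting arabinose does not remove it, and leaked oxygenase may shift heme balance differently in the two backgrounds without slowing growth. The hemochrome result verifies only the heme content of those possibly altered cells. With the reporter gone, the mutant could even contain more heme than its parent.

He should grow both genotypes with empty vector, uninduced reporter and induced reporter, matching medium, hemin and harvest time. For each condition, he should measure heme chemically per unit biomass and calculate R = mutant/parent. The empty-vector R answers his question. To test dependence on the construct, he should calculate log(R with reporter) − log(R with empty vector), with a confidence interval from biological replicates.

A blot for the tag in uninduced cells will check for leakage. Both hemochrome and porphyrin fluorescence assays, the latter corrected with an unheated blank, should support the empty-vector result. His deficit may well hold, but for now it applies only to reporter-bearing cells.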